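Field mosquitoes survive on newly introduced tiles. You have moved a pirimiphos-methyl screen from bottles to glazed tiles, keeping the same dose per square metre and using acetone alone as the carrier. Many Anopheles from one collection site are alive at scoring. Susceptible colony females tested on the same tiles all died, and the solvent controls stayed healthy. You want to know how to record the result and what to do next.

Most people would flag suspected resistance and repeat the test with a standard assay, and that is the right response here.

Tiles can create false resistance when the insecticide requires the adjuvant MERO, as neonicotinoids and flupyradifurone do. Such compounds may need tens to hundreds of times the bottle dose. Your pirimiphos-methyl was applied in acetone alone, so its dose carries over approximately by area. The dead reference females also show that the coating delivered a lethal exposure.

Proceed with the normal follow-up.

1. Confirm that field and colony females were of comparable age and had identical exposure and scoring times.
2. Divide deaths by the number exposed, and record the site as having suspected resistance.
3. Test more females from that site by the standard method, including susceptible and solvent controls.
4. Report resistance status from that test, since tiles have no validated discriminating doses.

You do not need to introduce an adjuvant or recalibrate. Raising the dose until the field mosquitoes die could conceal real resistance.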